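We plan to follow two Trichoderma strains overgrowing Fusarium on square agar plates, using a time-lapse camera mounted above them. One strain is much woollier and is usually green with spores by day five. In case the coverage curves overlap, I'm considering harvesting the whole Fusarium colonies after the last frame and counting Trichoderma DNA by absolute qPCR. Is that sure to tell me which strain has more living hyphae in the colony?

No. It counts DNA from spores and dead cells as well as living hyphae, and your woolly strain will probably be sporulating at harvest.

It is still worth doing. Without it, overlapping curves could lead you to call unequal colonizers equal, because no number of overhead frames will measure thickness or buried growth. Heavier colonization at similar coverage is known in an engineered T. guizhouense strain on potato dextrose agar. The evidence is thin, so treat it as a risk for your pair.

Use three or four plates per strain. Take the last frame five days after adding Trichoderma, then collect the whole Fusarium colony with everything growing over it. Extract the DNA and count copies against known standards, using validated Trichoderma-specific primers. Start a second set of plates too, since harvesting destroys them.

If the woolly strain gives more copies while sporulating, repeat with a harvest before spores appear, and hold off attributing the excess to hyphae until then. Report the result as Trichoderma DNA copies per colony, alongside your coverage curves.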